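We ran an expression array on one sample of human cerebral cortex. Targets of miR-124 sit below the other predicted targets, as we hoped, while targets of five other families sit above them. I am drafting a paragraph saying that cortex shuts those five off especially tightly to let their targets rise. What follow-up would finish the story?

That paragraph would claim exceptional scarcity and relief from repression, and your array establishes neither. Families whose targets run high within a sample are not detectably rarer than families whose targets show no shift. Only the downward signal, as for miR-124, points to abundance.

First compare 3′UTR length and GC content across your sets, as elevated ones tend to be long and GC-poor and may reflect gene properties. Then assay the five against unshifted families, expecting similar levels. Comparing them only with miR-124 would mislead you. Meanwhile, write "no repression detected."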